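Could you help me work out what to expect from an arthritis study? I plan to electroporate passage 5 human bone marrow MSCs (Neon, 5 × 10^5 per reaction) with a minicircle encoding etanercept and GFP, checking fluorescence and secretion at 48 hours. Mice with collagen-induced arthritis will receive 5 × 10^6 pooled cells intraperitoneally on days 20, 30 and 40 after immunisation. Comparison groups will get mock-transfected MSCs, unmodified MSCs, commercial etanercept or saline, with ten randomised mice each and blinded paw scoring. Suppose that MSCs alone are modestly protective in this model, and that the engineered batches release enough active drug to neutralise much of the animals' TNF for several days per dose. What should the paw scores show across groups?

Electroporation and transgene expression could shift MSC surface markers, but a transient minicircle is unlikely to change cell identity much. To alter the ranking, it would have to make the cells harmful enough to offset substantial TNF neutralisation. Losing their modest protection would not do that, and your mock group covers the electroporation itself.

Expect the highest paw scores with saline, and similar, modest reductions with unmodified and mock-transfected MSCs. Engineered MSCs should score clearly lower, probably matching or beating commercial etanercept, depending on its dosing. Arthritis should be delayed and milder, though scores may creep up between injections and after the last as secretion fades.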